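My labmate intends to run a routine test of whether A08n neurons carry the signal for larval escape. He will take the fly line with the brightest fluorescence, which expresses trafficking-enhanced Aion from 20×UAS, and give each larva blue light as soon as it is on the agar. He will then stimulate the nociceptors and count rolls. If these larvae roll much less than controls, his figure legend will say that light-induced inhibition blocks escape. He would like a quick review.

The design cannot support that legend, because it never shows that the larvae could respond normally until the light came on. Larvae with 20×UAS enhanced Aion in A08n have impaired nociceptive behaviour before activation. One behavioural readout is all that underlies this, but it concerns the very cells he is targeting. His low count could combine an existing deficit with acute inhibition.

The main correction is to replace the bright line with 5×UAS Aion-ts-mScarlet-ER at attP2. That level is sufficient for blue light to suppress the behaviour.

He should also move the first stimulus ahead of the blue light. After dark rearing with retinal, he should record starting responses in the Aion larvae and in identically raised controls missing only that transgene. He can then activate at 460 nm, starting with 0.08 mW/cm² for 30 s, retest, reset at 595 nm and test again, scoring blind.

A depressed starting response would be a reason to try still less expression. With the matching baselines he should expect, he should build the figure around the 5×UAS larvae before activation, after activation and after reset.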